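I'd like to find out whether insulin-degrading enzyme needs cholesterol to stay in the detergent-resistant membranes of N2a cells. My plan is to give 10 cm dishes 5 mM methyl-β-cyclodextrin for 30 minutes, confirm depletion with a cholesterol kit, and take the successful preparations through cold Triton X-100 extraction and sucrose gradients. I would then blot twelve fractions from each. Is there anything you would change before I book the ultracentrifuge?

Your kit reading comes from pooled membranes, while your blots reflect what resists detergent. In N2a cells, mild cyclodextrin can displace this enzyme with bulk cholesterol apparently steady and phosphatidylcholine and sphingolipid shares reduced. Adding cholesterol reverses the shift, yet its cause remains unsettled.

Findings vary between labs, so test your cultures. Measure all three lipids per milligram of protein in vehicle, treated, cholesterol add-back and time-matched recovery dishes. Fractionate every preparation, whatever the kit says. If the enzyme moves while other lipids fall, or none does, report it as cyclodextrin-sensitive.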